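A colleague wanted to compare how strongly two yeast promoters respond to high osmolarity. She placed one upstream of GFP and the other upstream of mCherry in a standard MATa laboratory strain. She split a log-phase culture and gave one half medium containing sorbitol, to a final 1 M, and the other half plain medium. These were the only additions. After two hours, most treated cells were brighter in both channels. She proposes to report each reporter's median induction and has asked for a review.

Her approach is sound, and she can go ahead with sorbitol. The time to worry about this osmolyte is when yeast also receive mating pheromone. High-dose alpha factor together with 1 M sorbitol can kill about a third of cells within two hours, and the dead cells can give red fluorescence that resembles a reporter signal. In such experiments, KCl is the better default and viability must be measured under the combined treatment.

Her cultures received only sorbitol or plain medium, and a pure MATa culture does not supply its own alpha factor. The harmful combination is therefore absent. Ordinary laboratory yeast tolerate 1 M sorbitol well, so there is no reason to repeat the work with salt.

She should apply her usual selection for single cells, subtract the background of matched reporter-free cells in each channel, and divide the treated median by the untreated median for each reporter. She should report those ratios with their variation across independent cultures. The increased brightness can be read in the usual way, as osmotic induction.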